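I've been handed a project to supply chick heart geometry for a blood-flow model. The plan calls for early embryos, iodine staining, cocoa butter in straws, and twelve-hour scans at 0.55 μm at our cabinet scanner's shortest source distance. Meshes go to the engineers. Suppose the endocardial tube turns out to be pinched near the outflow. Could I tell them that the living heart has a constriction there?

I would be treating a shape recorded over half a day as the shape that went in, although the object is pliable and parked next to a source of warmth. Pliable things can slump as they absorb heat. A firm holder doesn't prevent movement within them, and aligning the images afterwards won't put it right.

My tube has a wall one cell thick, and such walls can collapse in submicron scans, probably from radiant heating. That would make the channel too narrow, and the model would predict a jet and high shear where neither existed. Preparation can also shrink lumens, so I would have two artefacts to exclude.

For preparation, I'll take confocal images before contrast staining. For heat, I'll put a few snug turns of reflective Mylar around the straw at the embryo's level, with the fastening out of view. I'll confirm that it clears the source all the way round, let it settle, and compare projections at one angle several minutes apart. The best number of layers isn't established, so continued movement means trying more, or backing away.

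The butter's crystals shouldn't roughen my mesh, since it scans as an even background. I'll segment the shielded scan by intensity, and pass on a constriction only if the confocal images show it too.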